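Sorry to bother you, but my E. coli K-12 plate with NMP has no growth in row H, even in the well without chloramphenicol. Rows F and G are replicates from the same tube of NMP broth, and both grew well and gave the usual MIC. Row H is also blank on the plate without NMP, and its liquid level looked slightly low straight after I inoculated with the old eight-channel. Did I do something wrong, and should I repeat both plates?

It doesn't sound like your mistake. Most likely the end channel of the old pipette failed to deliver the inoculum, which explains both the low liquid level and the same blank row on both plates. Growth in F and G shows that the cells and NMP broth were fine.

You needn't repeat both plates, provided the other rows on the plate without NMP and your sterility controls behaved normally. Record row H as invalid because its growth control failed, and use F and G. If your protocol requires three replicates, add one row with and one without NMP to your next run.

Before then:

1. Fit fresh tips and draw up coloured water at your inoculation volume. Compare the levels, watch for drips, and dispense into a spare plate.
2. If the end channel is low, reseat its tip and try again, since outer tips often seal poorly. If it still fails, label the pipette for servicing, as it may have a worn seal, and use another or a single-channel.
3. If all eight match, the tip was probably loose that day or sat above the liquid in the reservoir. Keep the reservoir level and generously filled.

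A glance across all eight tips each time you aspirate will usually catch this. Noticing that low level was useful, so put it in your notebook too.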